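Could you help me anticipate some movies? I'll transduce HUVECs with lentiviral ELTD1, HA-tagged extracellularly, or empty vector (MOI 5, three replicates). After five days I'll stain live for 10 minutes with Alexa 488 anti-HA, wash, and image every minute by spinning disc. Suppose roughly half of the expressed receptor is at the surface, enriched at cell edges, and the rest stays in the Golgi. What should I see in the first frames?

Let's follow two receptor molecules through the staining. One sits in the plasma membrane with its HA tag facing the medium, and antibody can bind it within minutes. The other sits in the Golgi with its tag facing the lumen. Antibody cannot cross the intact membranes between them, so that molecule stays dark. If it reaches the surface after the wash, it stays essentially dark too. We are following only receptors exposed during the ten-minute pulse.

Does our labelled receptor stay put until we image? In warm medium it can diffuse and be internalised, and a bivalent antibody may encourage clustering. As a rough estimate, uptake at 1–3% per minute over fifteen minutes of staining and transfer would move a tenth to a third of the label inside. That adds some puncta, but erasing the edge pattern would take much faster uptake or a long wait before imaging.

We might also ask whether the tag changes the receptor's behaviour. HA is only nine residues long and is usually tolerated when placed after the signal peptide and away from the GAIN domain. It would need to disrupt folding or export substantially to change our picture, and we have already supposed that half the receptor reaches the surface. Subtle effects on signalling would not alter these first frames.

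So we should see green plasma membrane on the transduced cells, brightest at the edges and in any protrusions, with brightness varying between cells and perhaps a few endocytic spots. There should be no Golgi signal, although half the receptor is there, and empty-vector cells should show only faint background. Any perinuclear signal that builds later will be internalised surface label. To see the Golgi pool, we would fix and permeabilise a parallel dish, then stain with anti-HA in a second colour.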